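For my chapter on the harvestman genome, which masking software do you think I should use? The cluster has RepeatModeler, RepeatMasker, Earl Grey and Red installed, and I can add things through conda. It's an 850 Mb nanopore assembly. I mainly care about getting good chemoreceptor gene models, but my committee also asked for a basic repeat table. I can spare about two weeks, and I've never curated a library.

Use Earl Grey. It runs RepeatModeler and RepeatMasker, refines the library automatically and produces your committee's table, though class percentages depend on the pipeline. Allow roughly a week on 16 to 32 cores, and request the soft-masked genome with -d yes.

Long tandem arrays can escape it, so run Tandem Repeats Finder on a hard-masked copy and merge any hits into your table and soft mask.

To protect the chemoreceptors:

- Search the library against arachnid gustatory and ionotropic receptors with blastx, since expanded gene families can be mistaken for repeats. Remove convincing matches lacking transposon domains, then remask and update the table.
- Search for receptors in the unmasked assembly with BITACORA or miniprot, as general predictors miss many. Check that the mask spares their exons.

If Earl Grey won't run within a day or two, use RepeatModeler followed by RepeatMasker with -xsmall and the same tandem search, which is perfectly adequate for a thesis. Red is fast, but doesn't classify repeats, so it can't supply your table.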